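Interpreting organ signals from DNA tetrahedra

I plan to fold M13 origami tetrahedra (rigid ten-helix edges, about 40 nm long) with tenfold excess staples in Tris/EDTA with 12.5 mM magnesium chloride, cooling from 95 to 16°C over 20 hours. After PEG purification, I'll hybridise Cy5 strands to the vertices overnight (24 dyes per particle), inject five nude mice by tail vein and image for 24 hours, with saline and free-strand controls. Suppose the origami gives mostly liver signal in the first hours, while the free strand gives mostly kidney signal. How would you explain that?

Let's start with what the camera sees, which is Cy5, whether it sits on a tetrahedron, a loose strand or a fragment. If our particles promptly shed their labels or were digested in blood, we would expect a kidney and bladder pattern like the free strand's. If the dye itself drove liver uptake, the free strand should go there too. The contrast tells us that most label initially travels with something large.

Could labelling have deformed or aggregated the particles? We are adding short strands at the vertices of a roughly five-megadalton object with stiff ten-helix edges. Twenty-four dyes are a tiny hydrophobic load against roughly fifteen thousand phosphate charges, so substantial distortion or clumping is unlikely. Nor do we need aggregates to explain the result, because single tetrahedra are already far above the kidney's filtration limit of roughly 6 to 8 nm.

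So we are seeing size-dependent clearance. The small free strand is filtered by the kidneys, while the origami escapes filtration and is captured by liver Kupffer cells and sinusoidal endothelium through scavenger receptors and opsonisation. Later in the day, we should expect the signal increasingly to follow degradation products.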